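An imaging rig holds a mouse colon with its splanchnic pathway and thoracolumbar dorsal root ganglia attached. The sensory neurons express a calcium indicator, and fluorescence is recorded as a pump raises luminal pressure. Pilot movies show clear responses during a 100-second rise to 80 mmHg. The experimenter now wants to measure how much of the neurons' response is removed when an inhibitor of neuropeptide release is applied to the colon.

Start with what generates the signal. Stretch excites sensory endings directly, and released substance P can add excitation through NK1 receptors. If fluorescence tracks firing approximately linearly, a simple model is:

F − F0 = g × (M + S)

Here F0 is resting fluorescence, g is optical gain, M is directly evoked activity and S is peptide-dependent activity. A pure release inhibitor acts only on S, so the largest fraction it can remove is S / (M + S).

During a 100-second ramp to 80 mmHg, S is undetectably small, probably because little peptide is released. The fraction is therefore near zero however potent the drug is. With prolonged, high-pressure filling, S grows to roughly half of M, making about a third of the firing removable. The design follows from this.

1. Remove contractions as a source of signal with atropine and nifedipine, 10 µM each, confined to the colon chamber.
2. Obtain a measure of g × M while S should be small. Fill twice to 40 mmHg at 1 mL/h, confirm stability, and call the second peak increase D.
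3. Apply inhibitor or vehicle to separate preparations, and keep it present.
4. Make S large by filling once to 120 mmHg at the same rate. Set that rate beforehand in pilots so that this takes about 10 minutes.
5. Calculate 100 × (F − F0) / D at each pressure, which cancels g.
6. Average within preparations and find the area A under each curve. The fraction removed is 1 − A(drug) / A(vehicle).
7. Confirm that compliance is unchanged and that brief ramps, tested separately, are spared. Otherwise the drug may be changing M.

The estimate of a third comes from limited nerve recording evidence, and 120 mmHg is supraphysiological. Bleaching or indicator saturation could also distort it. Include a 10 µM aprepitant group, because a null result means little unless NK1 blockade visibly lowers your signal.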